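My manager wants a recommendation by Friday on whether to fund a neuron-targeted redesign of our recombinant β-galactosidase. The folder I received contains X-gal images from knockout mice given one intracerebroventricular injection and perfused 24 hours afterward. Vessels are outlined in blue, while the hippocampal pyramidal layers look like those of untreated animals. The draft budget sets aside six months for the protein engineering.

Funding a redesign assumes that our enzyme cannot reach neurons, and these images cannot establish that. Successful delivery can look just like this after one day, since hippocampal neurons take roughly two days to become stainable.

I will recommend holding the money while we repeat the same dose, collecting mainly at 48 hours and scoring neurons separately from vessels. Because the onset is only loosely established, I will add a group at 72 to 96 hours. If neurons stain then, this argument for a redesign disappears. If they stay blank, we investigate uptake.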